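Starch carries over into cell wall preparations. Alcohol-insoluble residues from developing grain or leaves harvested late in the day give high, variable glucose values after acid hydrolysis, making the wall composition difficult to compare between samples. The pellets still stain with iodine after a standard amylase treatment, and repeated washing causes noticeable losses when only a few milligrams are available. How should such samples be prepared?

Gelatinise the starch before digesting it, since amylase attacks intact granules poorly. Ball mill the residue, suspend 2 to 5 mg in 0.5 mL of MOPS buffer (50 mM, pH 7, 5 mM calcium chloride), and heat with about 30 U of thermostable α-amylase at 95 °C for 15 minutes. Adjust to pH 4.5 with acetate, then add 10 U of glucanase-free amyloglucosidase for two hours at 50 °C.

Keep everything in one screw-cap tube. Add four volumes of ethanol and chill before centrifuging to retain soluble wall polymers, then wash twice with 80% ethanol.

If a spare pellet still stains, repeat after dispersing resistant starch in hot DMSO and diluting tenfold. Where pectin matters, gelatinise at 80 °C and pH 5 instead. Harvesting leaves at dawn avoids much of the problem.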